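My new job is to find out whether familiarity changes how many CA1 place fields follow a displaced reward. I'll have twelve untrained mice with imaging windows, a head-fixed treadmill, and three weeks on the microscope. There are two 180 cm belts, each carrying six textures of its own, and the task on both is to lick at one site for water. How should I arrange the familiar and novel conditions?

A difference in cue density would be the usual objection, but the belts have equal lengths and equal numbers of textures.

The harder problem is that making one thing familiar normally means presenting it first. Anything offered afterwards reaches a subject who has already learned something, and the consequences may remain long after the newness has gone.

If I simply train and swap, my novel belt will also be the second environment. Goal-referenced cells can predominate there and go on doing so after equal practice. I would then claim that familiarity favours spatial coding, when becoming familiar with that belt might do nothing of the kind. Not every lab sees a strong bias, and the case for persistence is thin, so my schedule should test it.

Six mice will start on each belt and run about 700 laps with a fixed reward. Before any swap, all get a baseline of 100 laps, a 90 cm reward move, and 100 more. Eight, four from each starting belt, will then switch, with one test immediately and another after 700 laps there. The other four will stay put and take the same tests, to show what time and repeated moves do. I'll keep the belts separate in the analysis, and attribute to novelty only the part of the increase that has disappeared by the last test.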